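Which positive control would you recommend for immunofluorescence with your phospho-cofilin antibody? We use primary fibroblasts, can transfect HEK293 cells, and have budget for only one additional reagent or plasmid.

I'd spend the money on a plasmid expressing tagged, constitutively active LIMK1, or wild-type LIMK1 if that is easier to obtain, and transfect it into your HEK293 cells. LIMK1 phosphorylates cofilin directly on Ser3, so transfected cells should stain clearly brighter than their untransfected neighbours, giving you a positive control and a baseline in the same field. This assumes the antibody is against phospho-Ser3. Check that its datasheet lists immunofluorescence and your fibroblasts' species.

Seed the cells on coated coverslips, transfect about 0.5 µg of DNA per well of a 24-well plate, and fix 18 to 24 hours later. Use 4% formaldehyde for 15 minutes, permeabilise with 0.1% Triton X-100 for 5 to 10 minutes, and block in BSA. Start at the datasheet dilution, overnight at 4 °C. Choose a fluorescent tag well separated from your secondary, and include a transfected coverslip without primary to exclude bleed-through. Judge the moderate expressers, because high LIMK1 levels produce actin clumps and distorted cells.

To check the staining in the fibroblasts themselves at no extra cost, starve them overnight and add back 10% serum for about 5 to 30 minutes. This often raises phospho-cofilin through Rho and ROCK, but the size and timing vary, so a flat result would not condemn the antibody.

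If your HEK293 cells stain well already and your main concern is specificity, lambda phosphatase is the better purchase. Treating fixed, permeabilised fibroblasts should remove the signal compared with a buffer-only coverslip, although that shows dependence on phosphate rather than identifying the protein. I would avoid cofilin S3D or S3E, since phospho antibodies do not reliably recognise these mimics.

Should the LIMK1 cells fail to brighten, blot a parallel well lysed with phosphatase inhibitors. A stronger band near 19 kDa means the control worked and points to the fixation or the antibody's suitability for imaging.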